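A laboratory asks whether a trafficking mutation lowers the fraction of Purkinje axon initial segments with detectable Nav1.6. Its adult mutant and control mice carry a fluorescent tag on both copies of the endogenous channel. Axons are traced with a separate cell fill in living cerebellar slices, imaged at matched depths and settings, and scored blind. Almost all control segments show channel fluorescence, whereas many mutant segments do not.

A segment scores positive when it contains the channel and that channel is detected. If p is the fraction containing channel and d is the probability of detection, the expected positive fraction, neglecting false positives, is f = p × d. It follows that:

f(mutant) / f(control) = [p(mutant) / p(control)] × [d(mutant) / d(control)].

The observed ratio therefore reflects biology when detection is comparable. In immunostained tissue, paraformaldehyde or a weak antibody can lower d unequally despite identical handling. A deficit obtained that way needs restaining with glyoxal fixation and a better antibody before it is believed.

These slices, however, are alive, and the channel carries its own label. No fixative can mask an epitope, and no antibody has to bind. Imaging is matched, and the controls show that d is close to one for normal channel levels.

The ordinary analysis applies. Calculate 100 × positive segments / traced segments for each mouse, and compare genotypes with animals as replicates. A reliable decrease means that fewer mutant segments hold detectable tagged Nav1.6.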